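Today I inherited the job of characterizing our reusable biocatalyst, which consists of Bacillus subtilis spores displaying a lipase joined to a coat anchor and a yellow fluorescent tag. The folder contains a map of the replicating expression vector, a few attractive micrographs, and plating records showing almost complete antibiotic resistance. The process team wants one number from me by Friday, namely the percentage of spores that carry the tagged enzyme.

I cannot take that number from the plates. Resistance shows marker carriage, whereas display needs expression and attachment, so even 99% retention could conceal plenty of dark spores. I will choose 300 in brightfield, score them against untagged spores, and report positives divided by 300. If we need uniform particles, I will integrate one copy at amyE, trading brightness for consistency. Better than 90% labeling seems plausible, but that expectation comes from another kind of protein, in one species' exosporium, so I will count again afterward.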